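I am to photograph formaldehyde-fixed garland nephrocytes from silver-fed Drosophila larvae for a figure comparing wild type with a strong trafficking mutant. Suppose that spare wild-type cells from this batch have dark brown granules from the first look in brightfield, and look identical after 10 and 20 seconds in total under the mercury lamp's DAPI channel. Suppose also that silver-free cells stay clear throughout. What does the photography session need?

My first thought is whether these slides need any treatment before I take pictures. That question matters when fixed garland cells from silver-fed larvae contain only yellowish inclusions. Brief UV apparently browns those, so a normal cell photographed untouched might look less convincing than one that had been illuminated. For such a batch, I would give every sample the same 10 seconds through the DAPI filter first.

Here, though, the granules start dark, and neither exposure alters them. There is no faint signal for the lamp to bring out, and no sign that a few stray seconds would make one slide differ from another. I don't need to explain why they are already dark to act on that. The clear silver-free cells also support reading the granules as silver.

That leaves the usual photographic care. I'll keep the objective, illumination and camera settings the same for both genotypes, take several focal planes, and merge them so that granules at different depths are sharp. I'll go ahead with ordinary brightfield photography.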